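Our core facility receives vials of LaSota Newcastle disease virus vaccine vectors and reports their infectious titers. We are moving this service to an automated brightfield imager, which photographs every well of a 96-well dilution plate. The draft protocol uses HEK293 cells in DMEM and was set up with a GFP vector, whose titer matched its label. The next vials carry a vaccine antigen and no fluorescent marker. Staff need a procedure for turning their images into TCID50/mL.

Run these vials on adherent Vero cells in serum-free VP-SFM. The imager records only visible damage, and a vaccine construct may leave HEK293 with just isolated rounded cells even when a GFP vector reads well. Each missed well in the design below lowers the titer by about 25%. DF-1 cells may show nothing at all.

1. Seed 15,000 Vero cells per well in 100 µL of glutamine-supplemented VP-SFM. Medium matters because it also affects how clearly damage shows.
2. The next day, replace the medium with 100 µL of tenfold virus dilutions, eight wells each, containing 1 µg/mL TPCK-trypsin, which lets LaSota spread.
3. Give mock wells the same trypsin, so its effects are not mistaken for infection. Use the actual construct as the positive control, since its aggregates may be smaller than a reporter's.
4. Incubate at 37°C and image on days 4 and 7. Score aggregates of rounded cells or monolayer disruption absent from mocks.
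5. Calculate log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of the last fully positive dilution, d is 1 for tenfold steps, S sums the positive fractions from that dilution onward, inclusive, and V is 0.1 mL.
6. Check the calls after final scoring by adding 100 µL of Alamar blue diluted 1:10 in PBS. After four hours, subtract absorbance at 600 nm from that at 570 nm. Infected wells stay blue and read low, so set the cutoff below every mock.
7. Titrate each new construct on triplicate plates across candidate cells and media, because the evidence for Vero is narrow and does not separate cell from medium effects. Prefer clear, early damage, the highest titer and healthy mocks. Expect a coefficient of variation near 35%.

Confirming antigen expression requires a separate, antigen-specific assay.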